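On a coverslip striped with the guidance protein EphB1, some embryonic neurons keep off the stripes while others settle anywhere. Coat the stripes with five times as much, and the seemingly oblivious cells gather on them. The weaker coating probably triggers too little signalling to stop them moving.

Microbiologists meet something comparable with CRISPR, a bacterial immune system. A damaged version may give no protection against viruses on a culture plate, yet still turn away incoming loops of DNA. Repeated rounds of infection probably swamp what defence remains.

The mechanisms differ, but in each case a test that suits strong performers turns a difference of degree into apparent absence.

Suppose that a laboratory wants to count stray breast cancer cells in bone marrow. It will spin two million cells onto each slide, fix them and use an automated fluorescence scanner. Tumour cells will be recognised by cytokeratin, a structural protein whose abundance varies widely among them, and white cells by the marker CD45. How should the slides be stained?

Again, one cut-off will judge strong and weak alike, and the weak risk vanishing. Cells with little cytokeratin are the counterparts of the overlooked neurons and the damaged defence. In blood, antibodies carrying their own dye can miss nine in ten such cells. Marrow may well be undercounted too, though that needs checking.

Mixing antibodies against many kinds of cytokeratin does not ensure enough light. As with CRISPR, the promising move is a more sensitive readout. Apply unlabelled cytokeratin antibodies of the mouse IgG1 subclass at 5 µg/mL, wash, then add a bright anti-IgG1 antibody at 10 µg/mL, several copies of which attach to each. The CD45 antibody must belong to another subclass, such as IgG2a, or white cells will glow as well. Compare both stains on marrow spiked with faint cells, and adopt the layered one if it finds more while unspiked marrow stays negative.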